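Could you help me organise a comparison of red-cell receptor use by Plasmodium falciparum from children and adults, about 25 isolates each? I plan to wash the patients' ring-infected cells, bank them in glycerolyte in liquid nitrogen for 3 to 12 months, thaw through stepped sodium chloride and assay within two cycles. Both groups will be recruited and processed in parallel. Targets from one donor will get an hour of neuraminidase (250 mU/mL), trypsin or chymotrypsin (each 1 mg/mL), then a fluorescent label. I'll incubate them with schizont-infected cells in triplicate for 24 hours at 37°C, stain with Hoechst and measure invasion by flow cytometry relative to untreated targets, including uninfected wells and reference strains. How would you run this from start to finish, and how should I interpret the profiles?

Let's start at the freezer, where we will lose some parasites. To distort our comparison, survival would have to favour particular invasion pathways strongly enough to create or erase an age difference. Glycerolyte survival depends mainly on stage, and rings survive well, making their invasion ligands later as schizonts. Storage time matters little in liquid nitrogen, and two cycles allow little culture adaptation. With parallel handling, we are more likely to lose a few isolates than to change the answer.

So we record age, parasitaemia, severity and recent treatment, then wash and bank promptly. We thaw mixed batches of both groups through stepped saline and follow smears to schizonts, using the first cycle where possible. We treat the donor cells, wash out the enzymes thoroughly, label them and incubate with schizonts for 24 hours. After Hoechst staining, we gate single, labelled cells, which excludes the patients' own cells. We subtract the uninfected background and divide treated by untreated invasion, requiring untreated invasion well above background. Reference strains check the treatments, with Dd2 more sensitive to neuraminidase than 3D7.

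We can run this as planned and compare percentage inhibition per isolate between age groups. Neuraminidase sensitivity indicates dependence on sialic acid, mainly on glycophorins. Trypsin sensitivity points towards glycophorins A and C or CR1, and chymotrypsin sensitivity towards glycophorin B, CR1 or band 3. Neuraminidase-resistant, trypsin-sensitive invasion would thus fit CR1 use. Because each enzyme affects several receptors, we report these as pathway profiles.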